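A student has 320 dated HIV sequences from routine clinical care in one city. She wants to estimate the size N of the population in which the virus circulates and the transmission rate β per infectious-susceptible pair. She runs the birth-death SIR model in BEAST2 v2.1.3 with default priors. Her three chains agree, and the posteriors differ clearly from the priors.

The shape and branch lengths of a dated tree carry information about N and β, because branching slows as susceptible people are used up.

**Question 1. Can she report her estimates now?**

She should cross-check them first. Even with converged chains, this setup tends to overestimate N about fivefold and underestimate β about tenfold. Early growth depends on βN, so the errors partly cancel, although their direction is unexplained. Approximate Bayesian computation (ABC) with a tree-shape kernel tends to recover both better.

**Question 2. How does she perform the cross-check?**

1. Build a bifurcating maximum-likelihood tree, then root and time-scale it using tip dates.
2. For each parameter proposal, simulate about ten trees and randomly prune them to 320 tips.
3. Ladderize every tree and divide its branch lengths by their mean.
4. Obtain similarity K by summing Δ = 0.35·exp(−d²/2)·(1 + Δleft)(1 + Δright) over all pairs of internal nodes, one from each tree. Here d² sums squared differences between corresponding child branch lengths. Δ is zero for tips or mismatched child configurations.
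5. Average K(A,B)/√[K(A,A)K(B,B)] across simulations to get k, so that one lucky tree cannot trap the chain.
6. Accept moves with probability min(1, exp[2(k_new − k_old)/τ]), including prior and proposal ratios unless priors are uniform and proposals symmetric.
7. Run about 10,000 steps, with τ = 0.01 + 0.01·exp(−0.0025t) at step t. Lower τ if scores barely vary.

**Question 3. Which results should she trust?**

She should keep BEAST2's removal and sampling rates, which ABC estimates less accurately. She should then plot N against β. Similar products, with higher N and lower β from BEAST2, match the bias. Because the evidence is limited and other labs' findings are mixed, she should measure both pipelines' errors on simulated alignments like hers instead of applying fixed corrections.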